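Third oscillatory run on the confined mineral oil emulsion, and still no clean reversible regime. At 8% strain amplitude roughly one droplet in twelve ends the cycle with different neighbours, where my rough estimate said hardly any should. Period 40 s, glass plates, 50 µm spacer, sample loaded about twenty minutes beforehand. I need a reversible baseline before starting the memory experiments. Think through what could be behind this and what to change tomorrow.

My best bet is that 8% is already near yield, since the weakest spots in a disordered packing rearrange well before an average estimate predicts. In very dense emulsions, flat contacts may also collapse while still about one junction width long, so assuming they shrink to zero can overestimate the onset. The sample may also still be settling, which takes cycling as well as rest.

Tomorrow I'll load fresh, record ten minutes undriven, then step through 1, 2, 4, 6 and 8%, with 30 cycles each, comparing frames at the same phase. I'll check my estimate against contact lengths just before collapse.

If swaps decay with cycling, I need longer training. If they plateau only at higher amplitudes, I'll work below that onset. Undriven swaps suggest drift or ageing, so I'd seal, level and wait longer. Swaps with barely any displacement mean my neighbour criterion needs hysteresis. Should the same spots stay active throughout, I'll suspect pinning and recoat the plates.

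The memory runs need fresh loadings, because this sweep writes its own memory.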